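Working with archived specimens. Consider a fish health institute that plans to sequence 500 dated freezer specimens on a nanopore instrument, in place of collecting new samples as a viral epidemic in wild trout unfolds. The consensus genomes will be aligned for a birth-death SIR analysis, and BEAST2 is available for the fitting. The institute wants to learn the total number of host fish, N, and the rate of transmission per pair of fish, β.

However the sequences are obtained, early epidemic growth reflects the product βN. Many hosts transmitting slowly therefore resemble few hosts transmitting quickly, and a fit can look sound with both quantities wrong. For idealized simulated epidemics, BEAST2 v2.1.3 under default priors yields converged chains in which N is overstated by a factor of about five and β is typically understated by a factor of about ten.

It is not established that this carries over to other sampling designs, such as a freezer archive, and laboratories differ in what they find. The analyst should therefore generate several dated alignments from known N and β, imitating the archive's sampling, and compare the true values with those returned by the local BEAST2 version and priors.

The default estimator for these two parameters is kernel-ABC, or approximate Bayesian computation with a tree-shape kernel, whose recovery of them from simulated data is much better. It proceeds in three stages.

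First, prepare the observed tree. Infer it by maximum likelihood, root it and scale it to time. Then ladderize it and divide its branch lengths by their mean.

Second, define a score for any candidate parameter set. Simulate ten trees, prune each at random to the observed number of tips, and ladderize and rescale them likewise. Compute the subset-tree kernel k between each simulated tree S and the observed tree T, setting the decay to 0.35 and the branch-length tolerance to 2. Normalize each value as k(S,T)/√[k(S,S)k(T,T)] and take the mean of the ten.

Third, explore bounded uniform priors with a Markov chain that favors high scores. Allow about 10,000 steps, each far slower than a BEAST2 step, and progressively tighten the separate acceptance tolerance from 0.02 to 0.01.

The finished analysis should quote kernel-ABC estimates and intervals for the number of trout and their transmission rate, and retain BEAST2 for removal and sampling.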